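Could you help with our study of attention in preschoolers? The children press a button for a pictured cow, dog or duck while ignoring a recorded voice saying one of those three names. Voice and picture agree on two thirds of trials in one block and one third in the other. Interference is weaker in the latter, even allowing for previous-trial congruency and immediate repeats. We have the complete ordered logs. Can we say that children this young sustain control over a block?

First, trace each spoken name to its latest occurrence in that child's block, however distant, before excluding trials. Code +0.5 if the button pressed then is correct now, and −0.5 otherwise. Names retrieve their last response, and helpful matches favour congruent trials in your mostly congruent block. Your covariates miss the older matches.

Drop first appearances and error-affected trials, then compare multilevel models with and without this code on the same rows. Findings vary between laboratories, so check whether your congruency-by-block interaction shrinks. If it disappears, retrieval is explanation enough. If it persists, control and contingency learning both remain possible.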